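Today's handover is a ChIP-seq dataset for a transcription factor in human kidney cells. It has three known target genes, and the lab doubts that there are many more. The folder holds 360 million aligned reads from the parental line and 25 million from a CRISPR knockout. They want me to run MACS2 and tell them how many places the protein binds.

Such lopsided data arise when sequencing effort goes mostly to the ChIP. MACS2's scaling doesn't mimic a shallower library, and using every read might halve my peak count. I'll draw five random 30-million-read subsets before deduplication and call each against the knockout. Since evidence is limited, I'll compare a full-library call, dropping it if it finds less. To check completeness, I'll recall subsets with `-p 0.001 --scale-to large --nomodel --extsize L` (L is fragment length), then see whether peaks consistently passing a pairwise irreproducible discovery rate of 0.01 match my default subset calls.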